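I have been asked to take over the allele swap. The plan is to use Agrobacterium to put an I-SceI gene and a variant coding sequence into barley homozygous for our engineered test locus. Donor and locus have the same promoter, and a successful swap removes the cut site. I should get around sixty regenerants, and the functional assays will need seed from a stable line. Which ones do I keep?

My instinct is to pick tidy heterozygotes, with half the target amplicon cut and a junction of the right size. But in this setup those usually fail. The junction can belong to recombined donor sitting elsewhere, or never reach the seed, perhaps through chimerism.

So I need the plants whose amplicon resists I-SceI, about six of my sixty. I will check my primers against the whole T-DNA, amplify both allele types across the locus, and digest next to parental DNA that cuts to completion. Junction PCR gets its own tube, with one donor-specific primer and one beyond the homology. An oversized band does not exclude targeting, so I can keep that resistant plant if my assays tolerate a faulty junction.

Some resistant plants will disappoint too. I will self each, look through about twelve seedlings for ones lacking the original allele, and confirm that they give only the donor-derived amplicon. Blots and long-range PCR will check both ends for rearrangement. Resistant, junction-positive plants get my pots first.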